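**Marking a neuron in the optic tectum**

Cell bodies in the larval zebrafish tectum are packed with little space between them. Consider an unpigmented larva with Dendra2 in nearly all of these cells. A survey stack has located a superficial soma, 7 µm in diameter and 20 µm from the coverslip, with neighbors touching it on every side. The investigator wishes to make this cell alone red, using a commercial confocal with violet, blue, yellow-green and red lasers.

The appropriate technique is primed conversion, in which blue light briefly primes Dendra2 and red light completes the change. Conventional 405 nm illumination converts protein before and beyond the focus, so even a tightly drawn region marks neighbors in other planes.

Confinement depends chiefly on aperture and depth. An objective of about NA 1.30 gives a zone roughly 4 µm thick at this depth, or 8 µm at 50 µm, with no optics to separate the beams. Lower apertures can make the zone thicker than the soma.

Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm light together, as measured at the specimen. Scan a centered circle of 4–5 µm at about 2 µs per pixel for several seconds to a minute, monitoring with 559 nm excitation between bouts. Remedy a faint signal with more time, because more blue power bleaches the protein.

The quoted dimensions derive from gels, and reliability in tissue is not established. Always inspect side views of a z-stack for red neighbors.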